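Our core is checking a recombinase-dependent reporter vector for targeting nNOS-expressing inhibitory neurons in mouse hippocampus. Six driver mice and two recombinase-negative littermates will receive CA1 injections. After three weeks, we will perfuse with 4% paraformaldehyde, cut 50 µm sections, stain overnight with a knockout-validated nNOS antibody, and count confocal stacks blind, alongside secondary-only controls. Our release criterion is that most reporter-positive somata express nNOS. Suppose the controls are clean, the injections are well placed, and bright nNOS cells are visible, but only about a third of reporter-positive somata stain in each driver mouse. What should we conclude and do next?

A third in all six mice is too consistent to be counting noise, but a shared staining limitation would repeat just as faithfully as a bad vector. Recombinase-independent leak looks unlikely, because it would have to supply two thirds of the labeled cells while leaving both negative littermates clean. Transient driver activity during development is also a poor explanation, since the vector arrived only three weeks before perfusion.

What do the bright cells really tell us? Knockout validation establishes specificity, but not how little nNOS we can detect. The brightest interneurons are a small minority, while the more numerous ivy and neurogliaform cells can stain much more weakly, especially after firm fixation. A little recombinase is enough to switch the reporter fully on, so we could easily have brilliant reporter in cells whose nNOS falls below our threshold. Penetration could add to this. If overnight incubation stains only 8 to 10 µm from each face of a 50 µm section, we would score about a third even with perfect targeting, although that depth is a guess.

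We cannot simply assume the vector is fine, either. CA1 pyramidal cells can express low levels of nNOS and outnumber interneurons roughly ten to one, so recombination in a small share of them could dominate our count. That would defeat the purpose even if the driver were faithful. Staining again under the same conditions would not separate these possibilities.

We should hold the release and treat the third as a likely underestimate, without declaring the vector a failure. On spare sections, we will run fluorescent in situ hybridization for Nos1 and Gad1 with reporter detection, scoring by layer within the depth where the probes work. If most reporter-positive somata carry both transcripts, we release it. If most lack either one, this vector and driver combination is unsuitable for the intended cells.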